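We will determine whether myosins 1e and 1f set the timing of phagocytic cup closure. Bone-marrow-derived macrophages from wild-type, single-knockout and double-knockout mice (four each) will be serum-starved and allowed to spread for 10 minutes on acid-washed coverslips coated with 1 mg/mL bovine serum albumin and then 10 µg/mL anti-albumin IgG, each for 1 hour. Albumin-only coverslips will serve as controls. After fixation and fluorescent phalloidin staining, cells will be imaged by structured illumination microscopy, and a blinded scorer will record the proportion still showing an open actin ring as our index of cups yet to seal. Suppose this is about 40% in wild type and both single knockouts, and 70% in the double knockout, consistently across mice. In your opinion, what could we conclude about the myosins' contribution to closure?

The step I would look at hardest is the coverslip itself. Besides presenting IgG, it gives the cell a rigid target far too large to surround. On a bead, the actin rim passes the equator, constricts and seals. On glass, it travels outward and may stall, break up or fade, but no phagosome seals in any genotype. The 60% of wild-type cells without a ring therefore haven't closed their cups. They have either not formed a ring or lost it. A single ten-minute snapshot cannot separate those possibilities, so a rise to 70% could mean more frequent initiation, a later peak or longer-lived rings.

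Could ring lifetime still stand in for closure time? It would have to be governed by the same limiting step, and that is doubtful here. Class I myosins link membrane to actin and influence membrane tension and adhesion turnover. Spreading against immobilised IgG stretches the membrane and sustains receptor engagement, so losing these myosins could plausibly produce your whole 30-point difference while changing closure around a particle much less, or not at all.

The albumin and acid-washed glass could also support some antibody-independent adhesion and actin structures. That would matter only if rings were common on the albumin-only coverslips, which I would not expect, and your control checks it directly. It cannot, however, validate rings as a measure of sealing.

You could conclude that myosins 1e and 1f act redundantly in regulating actin ring formation or persistence during frustrated phagocytosis, provided the rings are IgG-dependent. You could not conclude that they set closure timing. For that, synchronise uptake of IgG-coated beads or red cells, stain the still-accessible targets before permeabilisation at several time points, and compare the internalised fraction of cell-associated targets. Live imaging from first contact to sealing would then distinguish slow initiation from slow closure.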